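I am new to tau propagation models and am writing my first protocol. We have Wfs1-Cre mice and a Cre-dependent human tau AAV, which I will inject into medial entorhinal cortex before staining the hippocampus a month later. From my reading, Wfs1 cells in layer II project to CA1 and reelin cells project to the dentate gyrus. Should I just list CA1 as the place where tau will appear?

Only if you inject dorsally, because the destination depends on depth as well as the driver. With AP −4.85 and ML +3.45 mm, choose DV −3.3 for CA1-selective spread. At DV −3.7, predict dentate tau and fainter CA1 labeling, even with Cre working properly.

Write the depth and prediction into your protocol together. The evidence is sparse, so try both depths with a Cre-dependent reporter and see where axons terminate. In your tau animals, judge placement blind to hippocampal staining, measure both subfields, and analyze dorsal and ventral injections separately.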